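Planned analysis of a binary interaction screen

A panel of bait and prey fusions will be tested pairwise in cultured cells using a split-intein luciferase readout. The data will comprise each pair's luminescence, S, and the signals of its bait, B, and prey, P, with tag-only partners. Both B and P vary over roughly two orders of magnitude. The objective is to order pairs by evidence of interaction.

With B × P spanning up to four orders of magnitude, any error in how background scales will badly distort the ranking. Division by B × P presumes a log-log slope of one and overcorrects if the slope is shallower. The experiment will therefore include dozens of presumed non-interactors distributed across that span. A straight line relating their log S to log(B × P) will define expected background. Each candidate's score will be its vertical distance above this line, with larger distances taking priority.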